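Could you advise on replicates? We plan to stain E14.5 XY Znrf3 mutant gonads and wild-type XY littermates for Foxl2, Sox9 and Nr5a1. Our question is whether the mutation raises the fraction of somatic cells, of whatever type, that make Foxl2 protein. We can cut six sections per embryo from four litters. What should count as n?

Scoring one marker in abnormal tissue invites caution, because unexpected populations may share it and be given the wrong name. In Listeria typing, for instance, some strains yield another serotype's PCR bands and inflate its tally, although the bands report their genes correctly.

The error needs that step from marker to identity. In your mutant, supporting-like cells expand beyond their usual place by the rete and express Foxl2, so a granulosa claim would need Pax8 staining and transcriptome confirmation. But you are asking how many cells of any type make Foxl2, and a positive supporting-like cell belongs in that numerator.

Go ahead with your panel. Sample the whole gonad evenly, pool the six sections into one percentage per embryo, and take embryos as n, with litter as a blocking factor. Report the result as Foxl2-positive somatic cells.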